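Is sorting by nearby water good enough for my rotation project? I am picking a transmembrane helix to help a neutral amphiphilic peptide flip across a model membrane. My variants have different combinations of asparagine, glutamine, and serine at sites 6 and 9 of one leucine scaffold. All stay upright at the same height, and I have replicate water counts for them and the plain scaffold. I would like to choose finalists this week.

Subtract the plain scaffold's mean water count from each variant's, and shortlist the largest increases that exceed replica error. That ranking goes wrong when polar residues move between depths, because those near the midplane help by depleting lipid tails while remaining dry. You would then need to count central tail beads too. Yours always occupy sites 6 and 9, so water is a reasonable guide. Labs have not all seen the same behavior, so confirm your finalists with crossing free energies.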